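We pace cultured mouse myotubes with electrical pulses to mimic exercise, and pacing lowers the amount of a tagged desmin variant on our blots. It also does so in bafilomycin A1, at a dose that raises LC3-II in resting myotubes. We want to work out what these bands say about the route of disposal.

The dose was checked at rest, but the conclusion concerns paced cells. To see why that matters, start from how the band arises:

Change in LC3-II = formation − removal.

Bafilomycin suppresses lysosomal removal, so drug-treated cells gain an excess over vehicle, D. Resting cultures establish only D(sham). Electrical stimulation can erase most of this excess, so D(paced) needs its own measurement.

Two differences require four arms: vehicle and bafilomycin, each with sham and pacing. Keep the drug present throughout. Because LC3-II could rebuild during rest, lyse everything as pacing ends. Normalize to a loading control, confirm that D(sham) is clearly positive, and calculate:

R = D(paced) / D(sham).

Unchanged formation and an intact block predict R near one. If R is well below one, given replicate variation, removal may have resumed, formation may have slowed, or cells may be damaged. The block is then unverified, and desmin loss cannot be called autophagy-independent.

Evidence for this interference is thin and comes from neural cells, so let R show whether it affects your myotubes.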